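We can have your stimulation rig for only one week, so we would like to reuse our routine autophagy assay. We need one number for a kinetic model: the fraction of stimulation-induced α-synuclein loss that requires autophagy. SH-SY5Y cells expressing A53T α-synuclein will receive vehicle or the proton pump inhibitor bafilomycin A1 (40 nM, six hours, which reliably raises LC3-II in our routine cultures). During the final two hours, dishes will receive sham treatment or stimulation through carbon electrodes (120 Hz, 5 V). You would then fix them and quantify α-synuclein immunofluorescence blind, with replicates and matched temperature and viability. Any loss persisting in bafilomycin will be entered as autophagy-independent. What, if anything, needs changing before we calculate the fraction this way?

The proposed fraction is one minus the ratio of stimulation-induced loss in bafilomycin to that in vehicle. Each drug condition has its own sham, which accounts for baseline accumulation provided losses are compared in the same absolute units. Blinding and matched temperature and viability address scoring bias, heating and cell death.

The calculation next requires that bafilomycin stop essentially all autophagic degradation. A rise in LC3-II does not establish this, because a partial block also causes accumulation. Nor does performance in routine cultures establish what happens when stimulation increases flux. If all the loss required autophagy but 40% of that clearance escaped inhibition, the calculation would return 60% and assign the rest to a nonexistent pathway. The dose may be sufficient, but the stated evidence cannot show it, and replication would not remove the bias.

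The calculation also requires that other routes behave alike in both conditions. Cells with impaired lysosomes can divert α-synuclein into secretion, and these cells will have had four hours to accumulate cargo before stimulation begins. If stimulation releases that cargo, immunofluorescence will record its disappearance just as it records degradation. Sham subtraction cannot remove an effect that needs both drug and stimulation. Protein normally cleared by autophagy could therefore be counted as autophagy-independent even under a complete block.

Both errors would understate the fraction. Conversely, bafilomycin inhibits lysosomal degradation generally, so sensitivity to it can include routes other than autophagy. The uncorrected number is thus not even a secure bound.

The assay should be kept with two additions. First, titrate bafilomycin against a direct measure of lysosomal protein degradation before the rig week, then confirm under stimulation that a higher tolerated dose blocks no further. Second, measure α-synuclein in the medium from all four groups, with parallel lysates to put release and cellular loss on one scale. If inhibition is saturated and the drug does not alter stimulated release, enter the result as the lysosome-dependent fraction. Otherwise, the residual loss should remain unassigned in the model.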